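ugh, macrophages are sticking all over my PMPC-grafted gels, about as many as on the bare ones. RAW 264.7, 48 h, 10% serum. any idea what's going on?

Most likely the graft is too sparse or patchy, since a good PMPC layer should shed most RAW cells even after 48 h in serum. Here's what I'd consider, in order:

- Grafting may have failed through oxygen or inhibitor. Use fresh MPC at about 0.5 M, degas for 30 minutes and check your initiator and lamp, if you use one.
- The cells may just be resting there, because RAW cells clump on nonadhesive surfaces. Move the gels to a fresh well and rinse gently three times before counting.
- The layer may have washed off or cracked during drying or sterilization. Keep gels hydrated, and compare fresh ones with some soaked for 48 h.

The quickest test is an hour in fluorescent fibrinogen at about 0.1 mg/mL, followed by rinsing and confocal imaging beside a bare gel. Similar surface brightness means little coating, bright patches or lines mean defects, and a uniformly dark surface points to the cell assay. XPS for phosphorus confirms whether PMPC is there, though not whether it's dense enough.

Also include tissue culture plastic and an ultra-low attachment well. If your bare gels already bind few cells, there may be little to improve. If coverage stays poor after regrafting, try a lightly crosslinked PMPC layer, which covers gaps more forgivingly. If the gels are for implantation, check by profilometry that they stay no rougher than bare ones. Micrometre-thick brushes can worsen fibrosis, probably by roughening the surface, so limit chain length with free initiator when you regraft.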